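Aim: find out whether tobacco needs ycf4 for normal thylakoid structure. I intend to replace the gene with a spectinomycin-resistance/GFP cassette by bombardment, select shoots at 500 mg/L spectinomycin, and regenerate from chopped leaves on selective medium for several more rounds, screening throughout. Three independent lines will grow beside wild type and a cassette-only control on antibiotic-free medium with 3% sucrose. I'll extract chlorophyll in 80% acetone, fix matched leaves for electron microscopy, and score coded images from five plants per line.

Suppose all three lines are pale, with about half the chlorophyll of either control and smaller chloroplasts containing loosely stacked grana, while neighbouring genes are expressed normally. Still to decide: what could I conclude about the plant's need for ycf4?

What do my readouts actually respond to? The acetone extract reports how much chlorophyll the leaf has accumulated, and the micrographs show its membrane architecture directly. If tobacco had no need for ycf4, I would expect the deletion lines to resemble the cassette-only control, so I need to ask what else could create or hide a difference.

My first thought is residual wild-type plastid DNA. Each cell carries many genome copies, and resistant ones can shelter unmodified ones. Repeated selective regeneration usually clears these, and my screening should show whether it has, ideally by Southern blot, since nuclear copies of plastid DNA can give faint PCR bands. More importantly, surviving ycf4 would push the plants towards normal. That could undermine a finding of no effect, but it would not create a halving of chlorophyll in three lines. At worst I would be underestimating the defect.

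Could something else make the plants pale? Spectinomycin bleaches sensitive tissue, but it is absent from the comparison medium. The cassette-only control covers the burden of marker and GFP expression, and a tissue-culture mutation is very unlikely to give the same phenotype three times independently. Disturbance of the surrounding operon is the most serious alternative, but normal expression of the neighbouring genes leaves little room for it.

I could therefore conclude that tobacco needs ycf4 for normal chlorophyll content, chloroplast size and thylakoid structure under these growth conditions, even with sugar supplied. Since Ycf4 helps assemble photosystem I, the loose grana may well follow from that defect, and I would not claim that the protein stacks membranes itself. Nor would I call the gene essential for survival or photoautotrophic growth, which would require testing homoplasmic plants without sucrose.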